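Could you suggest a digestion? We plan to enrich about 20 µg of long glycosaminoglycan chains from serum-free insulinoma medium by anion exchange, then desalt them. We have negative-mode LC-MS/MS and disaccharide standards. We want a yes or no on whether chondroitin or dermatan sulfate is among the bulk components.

Chains contributed by serum would be the obvious objection, but you aren't using any.

You will be feeding an enzyme a concentrate, whose other ingredients can stop it from finishing. Here, co-purified nucleic acids can inhibit chondroitinase ABC so that eight sugars remain at the attachment site instead of six. People searching for those remnants need a nuclease or a longer mass list.

Your answer, though, comes from the released sugars. A long chain cut back to eight has already shed plenty of disaccharides, and one more wouldn't change a yes or no. Digest overnight with chondroitinase ABC at 37 °C, without pretreatment, alongside the usual no-enzyme control. Then match the products to your standards, including monosulfated disaccharides at m/z 458.06.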